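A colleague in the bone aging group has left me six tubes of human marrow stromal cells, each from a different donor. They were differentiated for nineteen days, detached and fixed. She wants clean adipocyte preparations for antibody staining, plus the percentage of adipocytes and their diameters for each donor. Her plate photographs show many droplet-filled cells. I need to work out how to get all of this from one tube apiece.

The obvious move is to spin, take the top and count it as all the adipocytes. That may serve for staining, but a clean layer need not be complete, and there is little evidence on how many stay behind.

Human marrow cultures can give floating adipocytes, like C3H10T1/2 and mouse ear mesenchymal cultures. Yet OP9 cells at six days can send all stages to the bottom, about 7–40 µm and often over 35 µm. With no known explanation, I need to inspect both ends of every tube.

I will start by mixing each sample and withdrawing an unspun reference. Donor percentages and diameters will come from that.

Next I will spin gently. Fixed human cells can float after 3,500 rpm for 25 minutes, but force depends on the rotor, so I will try any harder spin on a small portion first. I will keep pellet and supernatant, examining both and the surface for nucleated, lipid-laden cells.

Then I will compare the pellet's numbers and size distribution with the reference, particularly past 30 µm. Large cells absent below should turn up above. If I find free lipid instead, I will suspect rupture. To call a cell mature, I will require suitable size and droplet morphology, as small cells often stain for neutral lipid too.

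Where a layer forms, I will collect and wash it for staining, expecting roughly nine in ten cells to look like adipocytes. Where adipocytes pellet, or she wants size classes, I will separate gently by deterministic lateral displacement, which diverts bigger cells through a pillar array.

That array would need calibrating with these fixed cells. The OP9 geometry of 42 µm gaps and a one-fifteenth row shift, cutting at 19 µm, is only a starting point. I would load a stirred, filtered suspension and gently centrifuge the roughly fortyfold diluted product, again locating the cells before removing liquid.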